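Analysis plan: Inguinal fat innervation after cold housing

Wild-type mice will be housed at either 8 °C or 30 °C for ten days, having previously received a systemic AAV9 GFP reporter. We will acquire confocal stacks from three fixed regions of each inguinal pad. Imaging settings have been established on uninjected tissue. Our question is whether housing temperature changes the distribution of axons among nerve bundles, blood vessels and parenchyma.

The conventional design drives GFP from hSyn1 and treats green fibres as representative, but here that can exclude both the tyrosine hydroxylase (TH) and CGRP populations. Neither the presence of synapsin in these nerves nor anti-GFP enhancement protects against the loss.

We will therefore use EF1α, injecting 1e12 vector genomes retro-orbitally four weeks before collection. We prefer it to CAG because it reaches both populations with less expression outside neurons. Specificity will come from triple staining for GFP, TH and CGRP. Segments overlapping fluorescent cells will be excluded, and saline-injected mice will define autofluorescence.

Support for this choice is qualitative and varies by laboratory, so a pilot will precede the main cohort. For each marker, compartment and temperature, we will calculate coverage as the axon length positive for both GFP and the marker, divided by total marker-positive length. A missing population will prompt a change of promoter or capsid, however clean the images look.

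Results will be summarised per mouse alongside coverage. TH-positive axons will not be called sympathetic, since some are sensory.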